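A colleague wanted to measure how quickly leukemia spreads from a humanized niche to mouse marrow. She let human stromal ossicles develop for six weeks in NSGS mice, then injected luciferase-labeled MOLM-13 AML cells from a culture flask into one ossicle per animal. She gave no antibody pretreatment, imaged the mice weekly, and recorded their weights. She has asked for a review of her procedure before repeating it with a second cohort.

Her procedure can stand. Local injection becomes risky when unsorted, poorly engrafting patient AML receives only brief OKT3 treatment, because surviving T cells can cause graft-versus-host disease before leukemia establishes. Intravenous delivery is then preferable. MOLM-13, however, is a cell line and brings no T cells with it, so she needs neither OKT3 nor another route. She should repeat the ossicle injections with her usual imaging and welfare checks. Findings with patient material are sparse and differ among labs, so she should check blood CD3 if she later uses it.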